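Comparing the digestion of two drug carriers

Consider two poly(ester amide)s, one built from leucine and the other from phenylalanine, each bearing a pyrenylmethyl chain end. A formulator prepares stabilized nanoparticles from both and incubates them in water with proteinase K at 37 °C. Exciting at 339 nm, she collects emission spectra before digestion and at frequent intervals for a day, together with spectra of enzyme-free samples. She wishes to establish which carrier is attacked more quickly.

In intact particles of this kind, pyrene already reports a polar environment. Its third-to-first band ratio is about 0.61, close to that of free pyrene in water, perhaps because of polar backbone groups, absorbed water or labels at the surface. The familiar decrease on leaving a hydrophobic core therefore does not apply. Chain cleavage instead raises the ratio to roughly 0.67–0.69.

For each spectrum, locate the two maxima and calculate R = I(387 nm)/I(376 nm). Plot R(t) − R(0) against time, and verify that the enzyme-free trace stays flat. The carrier whose curve crests sooner is degrading faster.

Timing is used because R can afterwards retreat partway, possibly as fragments aggregate. A value of 0.65 may thus belong to either an early or a late sample, and cannot be converted into a fraction degraded. Nor is the crest an endpoint, since substantial light scattering remains then.

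This behaviour is established for few polymers. Check each new one against a portion hydrolysed in 2 mM NaOH at 37 °C for 24 hours.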